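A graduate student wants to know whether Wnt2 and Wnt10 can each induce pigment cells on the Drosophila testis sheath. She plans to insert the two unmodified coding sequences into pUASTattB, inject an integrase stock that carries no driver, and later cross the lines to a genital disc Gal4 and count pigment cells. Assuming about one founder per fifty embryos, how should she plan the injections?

Both inserts are untagged Wnts that can kill injected larvae and pupae when carried in pUASTattB, even in a stock with no driver. Her assumed yield makes no allowance for this.

To see what follows, trace one embryo. It must hatch, pupate, emerge and then produce transgenic offspring. If the successive probabilities are h, p, e and g, then N embryos give N × h × p × e × g founders on average. Needle damage mainly lowers h, and extra embryos make up for it. A lethal Wnt construct cuts into p and e, and can leave no founders among thousands. Growing the animals at 18°C, reducing the DNA to 40 ng/µL or trading ZH-21F for ZH-86Fb leaves that outcome unchanged.

The first step is thus to pick a design whose product is above zero. Both Wnt2 and Wnt10 yield lines in pJFRC81-Insulated-GGA at ZH-86Fb. She should request exactly that plasmid, as ordinary pJFRC81 is not the same, and use one vector and site for both so that her pigment counts are comparable.

The second step is to estimate the terms locally. Laboratories do not all see the same thing, and untagged Wg in pUASTattB has given some of them usable flies. She should inject 200 to 300 embryos per construct, include a harmless insert in the same backbone and site, and count larvae, pupae, adults and founders. Pupae divided by larvae gives p, and adults divided by pupae gives e.

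Third, if either ratio falls far below the control's and no founder appears, she should stop injecting and rebuild. The Drosophila synthetic core promoter or an excisable stop cassette might get her past the block.

Finally, survival does not establish that a line is silent or inducible, so she must examine expression with and without Gal4, and see whether homozygotes live.

Her first session should be three batches at ZH-86Fb, carrying Wnt2, Wnt10 and GFP in the insulated vector.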